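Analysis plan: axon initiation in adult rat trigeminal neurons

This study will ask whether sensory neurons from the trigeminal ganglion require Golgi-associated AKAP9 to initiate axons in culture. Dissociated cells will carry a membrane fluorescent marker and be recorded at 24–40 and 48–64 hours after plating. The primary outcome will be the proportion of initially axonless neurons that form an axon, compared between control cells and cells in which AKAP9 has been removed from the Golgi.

Most investigators would first express the AKAP9 displacing fragment. In adult rat dorsal root ganglion cultures, however, it reduces long-term viability, compromising long recordings and letting death masquerade as failed initiation. We will treat this as a likely risk in trigeminal neurons and begin with CRISPR knockout.

The comparator will be a non-targeting guide delivered with equal DNA. Sister coverslips will be stained for AKAP9 and GM130 at 24 and 48 hours, and a window will be interpreted only if depletion is confirmed for it.

A blinded scorer will divide the number of living, initially axonless neurons that initiate by the total number of living, initially axonless neurons. Deaths will be reported separately for each group, with marked cells followed from 24 to 88 hours.

Whether the harm arises from the fragment or from loss of Golgi AKAP9 is unresolved, so knockout may only delay it. Excess knockout deaths will be reported as possible sickness. We will declare an initiation defect only if controls grow axons, survival is comparable and an independent guide reproduces the effect.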